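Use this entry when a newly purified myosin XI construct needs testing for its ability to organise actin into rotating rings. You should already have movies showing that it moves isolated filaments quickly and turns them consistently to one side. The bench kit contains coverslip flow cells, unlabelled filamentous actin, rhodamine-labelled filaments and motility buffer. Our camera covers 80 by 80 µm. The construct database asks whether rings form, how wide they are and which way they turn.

A quick test with a generous dose of actin can put a false negative in the database. Filaments initially stream along the perfusion axis and must curve away to close into rings. Crowding seems to hold them in those streams, making rings late and scarce well before the glass is full.

1. Increase the myosin coating until isolated tracks curve no more tightly, so that motor loading is not limiting. Divide 115 by the curvature in degrees/µm for a rough lower estimate of ring diameter in µm. Weakly curving constructs may never make rings.

2. Load for about 15 filaments/µm², which allows collective motion while letting filaments leave streams. This is the critical setting. Try 2.4 µM unlabelled actin with one filament in 1,000 labelled.

3. Bind without ATP, then rinse. Dense actin left in solution with ATP favours prolonged streaming.

4. Count the labelled filaments and divide by both area and labelled fraction, because the amount pipetted does not guarantee the amount bound. Our 6,400 µm² field should show about 96.

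5. Add ATP in buffer without methylcellulose, since 0.5% or more can destabilise rings. Gentle perfusion might help but is untested.

6. Film immediately for 15–20 minutes, with dim light to limit bleaching. Score after minute ten, as some early rings fall apart. Allow 60–90 minutes for any slow construct.

7. Record inner and outer diameters for rings that hold their position and turn the same way as single filaments. Accept roughly one backward filament in ten.

8. Repeat before entering a negative. If streams remain, use less actin and review the rinse. If filaments circle separately, use more.

These settings have little support beyond one fast motor, and the minimum workable density is unknown. Bracket the loading for each new construct, filament length or additive.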